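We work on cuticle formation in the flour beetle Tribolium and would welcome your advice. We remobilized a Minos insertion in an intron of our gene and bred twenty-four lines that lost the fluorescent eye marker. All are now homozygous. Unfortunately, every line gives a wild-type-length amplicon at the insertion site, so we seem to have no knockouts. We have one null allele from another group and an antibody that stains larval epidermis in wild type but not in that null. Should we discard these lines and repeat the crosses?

Keep the beetles until you have looked at their protein. Your amplicon cannot reveal a change of a few bases, or anything beyond the primers, and a cleanly excised line with undamaged exons may nevertheless stain blank. This is known from a lone Drosophila allele, so you may find none, but staining will tell you.

Process epidermis from all twenty-four lines together with wild-type and null larvae. Avoiding saturation, measure tissue intensity minus background, S, and express each line as (S_line − S_null)/(S_control − S_null). Repeat any that fall below the spread of wild-type animals.

Cross consistently faint lines to your null, and compare staining and cuticle traits with each allele over wild type. Where complementation fails, attempt cDNA rescue and sequence the gene from end to end, introns included, against the insertion parent and a normal excision line. Retain such alleles even if you find only an innocent-looking intronic change, though its causality remains unproven.

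Choose controls by normal staining and cuticle. If every line stains normally, go ahead with new crosses.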